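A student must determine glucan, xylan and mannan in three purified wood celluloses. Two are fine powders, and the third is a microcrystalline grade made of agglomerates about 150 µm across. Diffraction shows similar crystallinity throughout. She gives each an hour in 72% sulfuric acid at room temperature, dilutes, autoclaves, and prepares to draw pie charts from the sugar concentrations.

**1. Which chart is most likely to mislead, and why?**

The agglomerated grade's chart is most at risk. Acid probably enters dense particles slowly, so some cellulose can survive a treatment that dissolves equally crystalline powders. Glucose comes out low and the hemicellulose slices expand. A pie always totals 100%, concealing the loss.

**2. How should she prepare that sample?**

She should ball-mill it, dry it, and wet triplicate 5 mg portions with 50 µL of 72% acid each. They should swell for four hours at room temperature. She then adds 1.45 mL of water, autoclaves for an hour at 121 °C with sugar recovery standards, and centrifuges, checking for a pellet.

**3. How will she know whether it helped?**

Because support for four hours is limited, she should include one-hour tubes and a fine powder as controls. Extra glucose with unchanged xylose and mannose shows that an hour was inadequate, while declining xylose indicates degradation. Recovery-corrected polymer masses should approach the weighed mass, although she may have several percent to report as unexplained.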